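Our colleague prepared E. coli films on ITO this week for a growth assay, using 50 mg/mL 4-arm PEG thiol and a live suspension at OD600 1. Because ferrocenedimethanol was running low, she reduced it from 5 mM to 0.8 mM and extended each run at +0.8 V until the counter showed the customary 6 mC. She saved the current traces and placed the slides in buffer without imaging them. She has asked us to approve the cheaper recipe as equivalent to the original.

The charge readings do not establish equivalence, and these slides may carry very little gel. With live E. coli, deposition is marginal near 2 mM and poor below it, even at OD600 1. Cells probably take up the oxidizing capacity meant for the thiols, returning reduced mediator to the electrode to be counted again. If oxidant arrives barely faster than they consume it, a longer run mostly adds charge.

Before approval, she should do the following.

1. Return to 5 mM at +0.8 V as the reference condition, with bacteria included. Restoring the concentration matters most, and a higher potential is unlikely to substitute for it.
2. Include a contrasting fluorescent label on about 0.1% of the PEG. Imaging bacteria alone would miss any unoccupied gel.
3. Start every run at a fixed interval after loading, because settling can greatly increase cell capture at the same thickness.
4. Search for a cheaper workable recipe using 0.5, 0.8, 2, 3 and 5 mM, each at several times between 10 and 120 s. Rinse the slides and obtain thickness and cell counts from confocal stacks.
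5. Integrate each trace to get Q, and graph both outcomes against it for each concentration separately. At matched Q, compare mean current density, Q/(area × time). Rising charge with flat thickness calls for more mediator.
6. Repeat a failing condition with inert beads of bacterial size. Gel formation there would implicate the cells.
7. Select a concentration safely above the threshold, and only then set the duration. At 5 mM, a minute gives roughly 60 µm. Thickness grows approximately with the square root of time and seldom passes 100 µm.

Her own calibration should decide the matter. The 2 mM figure comes from a single formulation, runs much beyond two minutes are untested, and diversion by cells remains an inference. A different organism, electrode or mediator would need a new calibration.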